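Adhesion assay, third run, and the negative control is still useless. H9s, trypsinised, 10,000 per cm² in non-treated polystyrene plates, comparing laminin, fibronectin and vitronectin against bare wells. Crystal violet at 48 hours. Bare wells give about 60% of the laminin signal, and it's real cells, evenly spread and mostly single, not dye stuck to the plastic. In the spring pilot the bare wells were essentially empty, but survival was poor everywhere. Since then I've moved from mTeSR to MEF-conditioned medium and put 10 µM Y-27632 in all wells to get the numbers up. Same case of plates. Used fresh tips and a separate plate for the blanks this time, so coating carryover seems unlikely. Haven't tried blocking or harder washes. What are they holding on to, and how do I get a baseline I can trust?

Your two changes together are the likeliest cause. In conditioned medium with continuous Y-27632, sparse human ES cells can attach to untreated polystyrene and grow singly, because ROCK inhibition both permits attachment and loosens junctions. They're probably holding on to proteins adsorbed from the conditioned medium, though the mechanism is unsettled.

Go back to mTeSR, where bare wells should stay nearly empty even with inhibitor. Block all wells, including blanks, with 1% heat-denatured BSA for an hour after coating. Use Accutase to spare the integrins, seed about 50,000 per cm², and read at one hour after three gentle, identical washes. That precedes most death and matrix secretion, so you can probably omit Y-27632.

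Alongside, compare both media with and without inhibitor on unblocked bare wells at 48 hours. Expect substantial attachment only with conditioned medium plus inhibitor. If your assay needs 48 hours, use mTeSR with 10 µM Y-27632 in every well. Should blocked blanks still exceed roughly 10% of laminin, block with 1% Pluronic F-127 instead, checking that laminin still binds cells.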